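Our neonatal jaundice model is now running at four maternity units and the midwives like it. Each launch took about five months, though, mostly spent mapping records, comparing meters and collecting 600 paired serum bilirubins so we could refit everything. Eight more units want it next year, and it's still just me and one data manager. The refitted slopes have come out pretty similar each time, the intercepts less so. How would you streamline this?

I'd stop refitting everything. Pool the four units, fit shared slopes with a separate intercept for each, and estimate only the intercept at new sites.

Test that first on your existing data. Leave out each unit in turn, update its intercept using 50, 100, 150 or 200 pairs, and compare missed treatment-level cases on the remainder against your full refit. I'd expect 100 to 150 to suffice if you predict bilirubin itself. With a residual SD of 30 µmol/L, 100 pairs fix the intercept to about ±6. A yes/no outcome depends on event numbers and may need more. Keep some serum pairs at every unit, since setting the intercept from model scores alone can mistake a meter offset for more or less jaundice.

See whether meter type or lab assay explains the intercept differences, since that could replace most of the meter comparison with a short check. For mapping, give each unit one data template with automatic unit and range checks, and have a local midwife and IT contact own it.

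Launch in two or three waves, grouped by records system, with everyone starting collection now. Run silently until each unit meets criteria agreed with your neonatologists, then audit monthly. Include some babies who wouldn't normally be bled, and check performance by gestation and skin tone across the pooled data.

Keep the full refit for units with an unfamiliar meter, a very different population or a failed check.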